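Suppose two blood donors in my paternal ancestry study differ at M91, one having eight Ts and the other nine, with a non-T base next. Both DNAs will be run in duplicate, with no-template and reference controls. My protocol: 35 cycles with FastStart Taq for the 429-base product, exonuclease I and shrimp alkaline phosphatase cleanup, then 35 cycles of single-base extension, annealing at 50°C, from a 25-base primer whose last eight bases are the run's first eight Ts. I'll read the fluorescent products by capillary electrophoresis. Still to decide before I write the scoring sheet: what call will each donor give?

I'll line the primer up first. Its 17 bases of flanking sequence fix the register, and its eight Ts cover the first eight positions of the run. The next position is a ninth T in one donor and the non-T base in the other, so the length difference becomes a difference in dye.

My first concern is slippage during PCR. Taq does stutter on homopolymers, mostly by dropping a base, so some copies from the nine-T donor will carry eight Ts and report the non-T base. A smaller share from the eight-T donor may gain a T. To spoil the call, though, those copies would have to rival the correct ones. That happens with much longer runs, whereas at eight or nine bases I'd roughly expect a few percent to perhaps a fifth of the product after 35 cycles. Unequal dye brightness could exaggerate a minor peak, but is unlikely to reverse the order.

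Could the extension primer itself slip, given its weakly paired T-rich end and annealing at 50°C? With the flank anchored, shifting that end requires bulging a base out of the primer or template. That costs a few kilocalories per mole relative to the perfect duplex, so correctly aligned primers should dominate. Extension is also linear, and terminated products are never copied, so these errors don't compound over the second 35 cycles.

I therefore expect the nine-T donor to call T and the eight-T donor to call the non-T base that follows the run, read on the primer's strand. Both products will be 26 bases long, with small dye-dependent mobility differences. On the scoring sheet I'd call the dominant colour against the reference controls and allow a minor peak of the other colour, especially in the nine-T donor, without treating it as a mixture.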